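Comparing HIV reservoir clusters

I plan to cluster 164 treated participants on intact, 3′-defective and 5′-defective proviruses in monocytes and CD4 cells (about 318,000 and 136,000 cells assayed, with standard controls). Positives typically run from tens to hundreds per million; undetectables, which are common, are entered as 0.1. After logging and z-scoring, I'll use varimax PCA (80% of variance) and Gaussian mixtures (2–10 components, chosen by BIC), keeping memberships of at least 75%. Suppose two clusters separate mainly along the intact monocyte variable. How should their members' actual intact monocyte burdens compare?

One cluster should have a truly higher intact monocyte burden, typically tens to hundreds per million, while the other should consist mostly of people with undetectable levels, generally below roughly 10 per million.

The 0.1 substitution deserves a thought, because it puts undetectables two to three logs below the positives and encourages a split by detection status. That would mislead if detection were mostly luck among people with similar burdens. With 318,000 monocytes assayed, however, one copy corresponds to about 3 per million, and finding none gives a 95% upper limit near 9 per million. Someone carrying 30 per million should yield about ten copies and would almost never be missed. Even at 10 per million, the chance of finding none is only about 4%.

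The zeros therefore identify people with lower burdens. Substituting 1 for 0.1 might move borderline members, but it would leave that ordering intact. Describe the clusters by their detection rates and measured values, giving the undetectables as an upper bound, since 0.1 cannot support a fold difference.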